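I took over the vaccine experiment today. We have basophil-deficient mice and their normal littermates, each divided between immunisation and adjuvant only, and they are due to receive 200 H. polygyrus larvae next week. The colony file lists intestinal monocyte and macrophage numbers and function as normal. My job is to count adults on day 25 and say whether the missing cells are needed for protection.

Can I expect four groups on day 25? I would doubt it with CCR2 knockouts or clodronate treatment, because mice with impaired monocytes or macrophages can die with gut bleeding when larvae emerge around days 7–9. Then I would want a pilot, early samples and a comparison that did not rely on the vulnerable mice. But those cells are intact here, and I know of no such deaths from basophil deficiency. I will keep the standard design.

I will challenge everyone from the same larval suspension, maintain our normal welfare checks and record any losses. At dissection I will count coded samples, look for live worms remaining in the wall, and verify the basophil deficiency in intestinal tissue.

Each genotype gets its own protection estimate, calculated as 1 − (immunised mean / adjuvant mean). I will then model the counts using genotype, immunisation and their interaction, and report confidence intervals. If protection is clearly lower in the deficient mice, basophils probably contribute. If both immunised groups clear their worms while controls stay infected, clearance does not require them.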